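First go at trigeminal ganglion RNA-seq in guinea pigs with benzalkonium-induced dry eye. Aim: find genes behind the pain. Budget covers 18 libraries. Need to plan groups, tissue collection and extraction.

I'd run nine benzalkonium and nine vehicle animals at one time point, with one library per animal. Corneal neurons are only a few percent of the ganglion, so changes will be diluted and replication matters. Three groups of six, adding a recovery group, is better only if persistence is your main question.

Use one sex or balance both, and treat both eyes. Plan on at least three weeks of dosing. With 0.2% benzalkonium plus scopolamine, corneas can be injured and numb around day 10 but hypersensitive by day 21, so early collection risks finding mainly injury genes. Timing may differ with your regimen, so pilot it with serial slit lamp and esthesiometer checks. Confirm pain with eye closure or wiping scores and touch sensitivity above controls. Collect once pain is established and edema and ulcers have largely resolved, about 24 hours after the last drop, alternating groups.

Practice the dissection on spare cadavers. Remove the brain, free the ganglia from the skull base, and take the same anteromedial, ophthalmic portion each time. Freeze on dry ice within about ten minutes and store at minus 80, keeping the second side for qPCR or histology.

Bead homogenize in 1 mL of QIAzol or TRIzol, which handles the myelin well, then use a small-input column with DNase. Balance groups across extraction batches and aim for RIN above 7.

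Request stranded poly(A) libraries at 30 to 40 million read pairs, switching all samples to ribosomal depletion if RNA is degraded. Analyze with DESeq2, using human or mouse orthologs to fill annotation gaps. Hits remain candidates, so localize the best by in situ hybridization.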